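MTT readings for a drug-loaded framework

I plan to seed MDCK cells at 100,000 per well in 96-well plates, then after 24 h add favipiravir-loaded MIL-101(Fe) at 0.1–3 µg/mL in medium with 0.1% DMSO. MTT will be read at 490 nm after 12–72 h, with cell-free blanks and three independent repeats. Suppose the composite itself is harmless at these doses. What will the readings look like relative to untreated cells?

The blank-corrected readings should be about the same as those of untreated cells at each time point, giving roughly 100% viability with ordinary scatter and no trend across doses.

MTT reports the cells' capacity to reduce the dye to formazan, and a harmless composite should leave that essentially unchanged. The treated wells do also contain DMSO, which would matter if it slowed growth or metabolism. However, that generally takes concentrations approaching 1% or more, and MDCK cells tolerate 0.1% well over 72 h, so it should not open a noticeable gap between the groups. The framework itself amounts to at most about 0.3 µg in a 100 µL well, too little to contribute appreciably against the formazan from so many cells.

At 100,000 cells per well, the monolayers will be confluent by the time you treat them. Expect strong raw signals that change only modestly between 12 and 72 h, with treated and untreated wells tracking together from 0.1 to 3 µg/mL.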